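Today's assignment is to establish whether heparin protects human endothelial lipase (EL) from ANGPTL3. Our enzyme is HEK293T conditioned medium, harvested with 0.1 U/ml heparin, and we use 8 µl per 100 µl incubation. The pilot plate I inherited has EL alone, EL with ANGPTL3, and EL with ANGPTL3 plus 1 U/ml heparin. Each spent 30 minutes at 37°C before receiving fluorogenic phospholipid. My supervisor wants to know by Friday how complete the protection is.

The pilot can't answer that, because it lacks EL with heparin alone. At 1 U/ml and 37°C, heparin can cut EL's half-life from around 25 minutes to around 15, even while blocking ANGPTL3. The fraction surviving is exp(−kt), with k = ln(2)/half-life, so after 30 minutes I'd expect about 25% with heparin and 44% without. Perfect protection would look like roughly 40% residual inhibition, even after normalizing to time zero.

Here is my plan for the repeat.

1. Carryover is 0.1 × 8/100 = 0.008 U/ml, which should leave ANGPTL3 inhibition intact. I'll keep it equal everywhere and check stability against a heparin-free harvest.
2. Most importantly, I'll prepare four conditions from one batch: EL alone, with ANGPTL3, with heparin, and with both. Heparin goes in before ANGPTL3, since it can't undo inhibition.
3. Tubes stay on ice until I move them to 37°C, where ANGPTL3 works well. I'll withdraw aliquots at 0, 5, 10, 20, 30 and 60 minutes and read them at room temperature, where decay is much slower.
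4. Activity is the linear fluorescence slope minus the blank. I'll fit ln(activity) against incubation time, dropping points near background, and take ln(2)/k as each half-life, where −k is the fitted slope. If a plot bends, I'll interpolate the time to 50%.
5. At each time, inhibition with heparin is 1 − (both / heparin only), and inhibition without it is 1 − (ANGPTL3 only / EL alone).
6. I'll also spike heparin into an incubated control just before reading. An instant drop would point to assay interference.

Complete protection should give two overlapping heparin curves, both falling faster than EL alone. My planning half-lives rest on little evidence and the mechanism is unknown, so Friday's answer will use the curves I measure.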